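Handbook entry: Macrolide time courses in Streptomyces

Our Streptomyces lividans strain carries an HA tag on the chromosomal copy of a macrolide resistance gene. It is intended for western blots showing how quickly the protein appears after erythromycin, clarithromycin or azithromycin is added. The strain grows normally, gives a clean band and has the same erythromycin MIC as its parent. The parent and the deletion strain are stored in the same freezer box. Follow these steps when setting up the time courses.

1. Measure parent, HA and deletion MICs together on all three macrolides. The erythromycin match is insufficient, because a tag that is harmless with one drug can cost eightfold with its relative.
2. Accept the HA strain if it stays well above the deletion on each drug, since following induction tolerates partial loss. Otherwise, retag.
3. Calculate doses from the HA strain's MICs, because doses the parent tolerates may arrest it.
4. Use the HA strain as the control for its mutants, so that the tag's cost is not blamed on a mutation.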